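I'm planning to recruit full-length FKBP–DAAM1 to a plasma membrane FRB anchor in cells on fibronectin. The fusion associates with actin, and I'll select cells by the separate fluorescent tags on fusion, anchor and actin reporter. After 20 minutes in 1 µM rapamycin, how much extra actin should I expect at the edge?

Most people would worry about cells missing a plasmid, but your three tags take care of that. I'm more interested in your moving a protein that already has somewhere to sit. An address doesn't guarantee transport, and whatever fails to arrive gets misjudged. In darkened leaf cells, a chloroplast protein can stop short of its membrane, probably because insertion needs a gradient generated by light.

Your obstacle is apparently actin itself. Expect little DAAM1 at the membrane, and hence little extra actin, which would tell you nothing about its activity there.

Release it from the filaments so that the anchor can catch it. Combine your rapamycin with 500 nM latrunculin A for roughly 15–20 minutes, watching each minute for actin nodes and membrane recruitment. When you see both, wash three times into warm medium containing 1 µM rapamycin and image straight away. Edge actin should then rise relative to cells given the pulse without rapamycin.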